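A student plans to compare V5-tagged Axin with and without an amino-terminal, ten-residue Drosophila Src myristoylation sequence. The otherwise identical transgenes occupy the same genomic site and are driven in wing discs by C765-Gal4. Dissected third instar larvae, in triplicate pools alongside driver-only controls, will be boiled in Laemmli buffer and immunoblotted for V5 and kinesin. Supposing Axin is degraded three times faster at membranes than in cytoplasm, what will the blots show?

The shared insertion site and driver should give similar amounts of transcript, and synthesis should be comparable given the same translation start context. The added peptide then loses its initiating methionine and is myristoylated on the exposed glycine. The first question is how much of this Axin reaches membranes. Myristate alone is a modest anchor, but Drosophila Src amino termini also offer nearby cysteine for palmitoylation, and Axin's self-association adds avidity. Substantial recruitment is therefore likely, although some ordinary Axin will also visit membranes.

At steady state, abundance equals synthesis divided by the average degradation rate. With a fraction f at membranes, that rate is 1 + 2f times the cytoplasmic rate. Complete relocation leaves one third as much protein, while an illustrative shift from 10% to 80% leaves 1.2/2.6, or about 46%. Erasing the difference would require almost no extra recruitment, which is unlikely.

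Next comes extraction, where membrane-bound Axin could be discarded in a pellet and mistaken for degraded protein. That would matter with mild lysis and clearing, but boiling the tissue directly in Laemmli buffer solubilises both pools and rapidly stops proteolysis. The small added peptide should barely affect transfer or V5 recognition.

Finally, V5 comes only from cells expressing the driver, whereas kinesin comes from all the tissue collected. This dilutes both constructs equally. Comparably staged and dissected larvae are unlikely to differ in tissue composition by the twofold or more needed to hide the effect.

The blots should therefore show a weaker V5 band for myristoylated Axin, roughly one third to one half of the unmodified level after normalisation, at nearly the same position. Kinesin should be similar across lanes, and driver-only controls should lack the specific V5 band.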